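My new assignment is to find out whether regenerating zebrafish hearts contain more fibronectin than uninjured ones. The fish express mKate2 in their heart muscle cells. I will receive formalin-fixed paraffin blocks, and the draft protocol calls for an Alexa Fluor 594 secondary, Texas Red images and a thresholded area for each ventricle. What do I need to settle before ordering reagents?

The draft treats everything red as fibronectin, which assumes that processing destroys mKate2. In mouse bronchial epithelium, the virally expressed protein comes through formalin and wax clearly fluorescent. That does not establish what happens in a transgenic fish heart, but I should plan for it and check.

Texas Red filters would collect both signals. I would get fibronectin area plus bright reporter area, less whatever they share. Since muscle fills much of the ventricle, the overestimate could be large. Turning up the threshold will not separate equally bright signals, and masking muscle could discard the matrix running alongside it.

I therefore need transgenic and reporter-free hearts, both injured and uninjured, since injury can change autofluorescence. I will give their sections every step, including retrieval, except the antibodies, then view them at the same planned exposure, threshold and display settings. Signal confined to transgenic hearts means reporter, signal in both means autofluorescence to deal with, and no signal means a usable channel.

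I will order Alexa Fluor 647 to try first, set its threshold on those controls, and leave Texas Red for mKate2.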